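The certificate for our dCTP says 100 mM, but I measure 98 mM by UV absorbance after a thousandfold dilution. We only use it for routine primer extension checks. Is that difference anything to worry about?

No, that's excellent agreement. A 2% difference is within the normal error of a thousandfold dilution and an absorbance reading, and even if it were real, it would have no noticeable effect on routine primer extension.

Treat the stock as 100 mM and carry on, with no need to remeasure. Keep it in small aliquots at −20 °C, and mix well after thawing, since freezing can leave the concentration uneven within the tube.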